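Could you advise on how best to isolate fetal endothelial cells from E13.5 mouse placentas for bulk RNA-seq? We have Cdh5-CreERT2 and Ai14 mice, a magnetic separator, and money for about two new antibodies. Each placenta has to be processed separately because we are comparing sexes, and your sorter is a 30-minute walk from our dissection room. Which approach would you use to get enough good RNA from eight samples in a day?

I would sort tdTomato-positive cells, since 30 minutes on ice does little harm and CD31 beads also capture maternal cells. Cross Cdh5-CreERT2; Ai14 homozygous males to Cre-negative females so that labeling is confined to the conceptus, and give about 1 to 2 mg 4-hydroxytamoxifen with half as much progesterone at E11.5. Buy CD31-APC to confirm identity and CD45-FITC to exclude labeled blood cells. The CD31 gate matters because this driver can also label labyrinth trophoblast.

Plan on two or three litters, picking red embryos under fluorescence and saving tails for sex PCR. Remove the decidua, mince each placenta, and digest in 1 mg/ml collagenase with 0.1 mg/ml DNase I for about 30 minutes at 37°C. Filter at 40 µm, lyse red cells briefly, stain for 20 minutes on ice, and carry all eight over in cold PBS with 2% FBS.

Add DAPI and sort live, tdTomato-positive, CD31-positive, CD45-negative singlets straight into RLT Plus, then freeze on dry ice. Aim for 5,000 to 20,000 cells each, which is ample for a micro column and a low-input library kit. Book three hours, alternate litters through the sort, and pilot one placenta first, looking for a RIN above 7 and little of the trophoblast marker Krt8 by qPCR.

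If sorter time falls through, use anti-FITC beads to deplete CD45 cells, then anti-APC beads to select CD31 cells, accepting lower purity. In male samples, Xist reads give you a handy check on maternal contamination.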